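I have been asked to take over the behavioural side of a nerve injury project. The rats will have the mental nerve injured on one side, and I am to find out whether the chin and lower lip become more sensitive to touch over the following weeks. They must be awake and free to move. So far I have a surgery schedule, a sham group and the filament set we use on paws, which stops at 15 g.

They will investigate anything nearing their faces, so I need about 12 days to teach them to rear and eat steadily from my fingers, exposing the chin. Feeding rats can average thresholds of 16–32 g, so my set would cut off many readings. I will order filaments up to 40 g.

I also cannot trust a left-right gap alone, because the uninjured threshold can rise after surgery and imitate hypersensitivity opposite. Evidence for that drift is limited, so I will check each side against its own baseline and against shams.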